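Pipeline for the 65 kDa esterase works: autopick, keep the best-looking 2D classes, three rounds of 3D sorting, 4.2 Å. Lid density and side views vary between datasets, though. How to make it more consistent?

Start by dropping the selection of 2D classes by appearance. At 65 kDa, rare side views often look like junk, so each dataset loses a different share, and repeated 3D sorting can compound the bias.

1. Use 2D initially only to remove obvious ice, edges and contaminants. Try 150 to 200 classes with about 40 iterations.
2. Train Topaz on a set balanced across views, then reuse that model and threshold.
3. Sort by heterogeneous refinement against one fixed good reference, filtered to 15 to 20 Å, and three junk decoys. Stop when a round removes under about 5%.
4. Run non-uniform refinement, then classify without alignment into three to five classes, using a generous soft mask around the lid. Repeat to confirm that the states recur.
5. Record particle retention, directional FSC and lid occupancy, and compare maps at matched filtering and sharpening.

Test this on your best and worst existing datasets, using equal particle numbers. If they converge, selection was the cause. If side views still differ, suspect ice thickness, and collect within a fixed range or try 0.01 to 0.05% octyl glucoside. If only the lid differs, suspect mobility or damage at the air-water interface. An inhibitor may settle the former, and graphene oxide may prevent the latter. If the lid is large enough to see in 2D, also try removing the dominant lidless classes from the full stack and repeating 2D with more classes, as 3D sorting may miss an intact minority. Fix the views first, since missing ones can themselves weaken the lid density.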